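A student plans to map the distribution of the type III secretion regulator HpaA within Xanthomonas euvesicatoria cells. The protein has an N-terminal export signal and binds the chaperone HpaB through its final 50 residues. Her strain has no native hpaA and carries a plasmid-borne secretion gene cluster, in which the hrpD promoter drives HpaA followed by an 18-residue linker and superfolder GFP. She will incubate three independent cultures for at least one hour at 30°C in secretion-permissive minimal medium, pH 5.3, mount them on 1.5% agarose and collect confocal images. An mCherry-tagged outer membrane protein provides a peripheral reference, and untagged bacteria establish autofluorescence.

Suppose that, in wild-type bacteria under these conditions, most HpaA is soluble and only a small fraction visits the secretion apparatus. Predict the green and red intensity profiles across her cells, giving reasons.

A confocal line profile reports where fluorophores are, blurred by roughly 200 to 250 nm. Across a cell about 0.6 µm wide, a soluble protein gives one central hump, whereas an envelope protein gives two peaks at the edges.

Could the tag change where HpaA sits? Its C-terminal position leaves the export signal free, and the long linker gives HpaB room to bind. Even if binding were weakened, the fusion should stay in the cytoplasm, where most HpaA already is. Superfolder GFP resists the unfolding needed for export, so some molecules may stall at the apparatus. However, each cell has few channels, each holding about one substrate, so they could trap little of a plasmid-expressed pool.

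She should therefore see diffuse green fluorescence above the untagged background, forming a broad central peak between two red peaks, with blurring partly filling the red dip. The small fraction at the apparatus will add at most faint peripheral spots, probably lost against the soluble signal.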